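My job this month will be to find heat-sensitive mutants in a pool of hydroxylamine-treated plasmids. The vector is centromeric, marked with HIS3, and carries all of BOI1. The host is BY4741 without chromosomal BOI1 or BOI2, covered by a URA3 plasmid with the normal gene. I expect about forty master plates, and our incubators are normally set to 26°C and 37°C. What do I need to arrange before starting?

Above all, I need an incubator at 35°C. My instinct is to let 37°C catch everything, but in this host some full-length boi1 plasmids give growth at 26°C, failure at 35°C and decent growth again at 37°C. With our usual settings, I would take those colonies for healthy ones and throw them out.

The extra temperature has to be there in the first round, because I can only retest what I've kept. Using both warm temperatures is the place to start with a fresh pool, so forty masters means 120 test plates.

I'll select transformants at 26°C, pass them over 5-FOA at 26°C to get cells without the covering plasmid, and replicate to 26°C, 35°C and 37°C. Two days later, I'll save whatever grows on the cool plate and fails on at least one warm one. Those get two days as dilution spots alongside wild type at 26, 30, 35 and 37°C, repeated if I ever change the construct.

Today I'll reserve the third incubator and check it with a thermometer.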